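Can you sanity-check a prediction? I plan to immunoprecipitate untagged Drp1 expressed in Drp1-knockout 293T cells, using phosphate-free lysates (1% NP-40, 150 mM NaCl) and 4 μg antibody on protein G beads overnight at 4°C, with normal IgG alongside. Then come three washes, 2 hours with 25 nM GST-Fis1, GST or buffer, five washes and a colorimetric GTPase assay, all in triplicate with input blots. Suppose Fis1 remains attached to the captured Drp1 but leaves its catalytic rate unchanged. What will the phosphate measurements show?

If this experiment gave a misleading answer despite good input blots and a low IgG signal, the likeliest hidden step would be the capture itself. Another GTP-hydrolyzing enzyme could accompany Drp1, or bind the specific antibody, and be absent from the IgG beads. Its phosphate would then be credited to Drp1.

To mask a real effect, that enzyme would have to supply much of the signal. Roughly, 4 μg of antibody might capture 5 to 10 pmol of Drp1, which at about one turnover per minute would release a few hundred picomoles of phosphate in 30 to 60 minutes, within reach of a small-volume malachite green assay. A contaminant at 1% of that abundance would need to work about a hundred times faster to match it. This is possible, but unlikely after detergent lysis and eight washes, with expressed Drp1 as the enriched target. Moreover, a constant background added to an unchanged Drp1 rate still gives equal readings. Anti-Drp1 beads from untransfected knockout lysate would test for antibody cross-reactivity, and a catalytically impaired K38A mutant would establish how much activity belongs to Drp1.

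A false difference would instead require something specific to the Fis1 incubation, such as phosphate or a bacterial phosphatase carried in with the protein. Fis1 has no GTPase activity of its own, and five washes should remove free phosphate and most trace contaminants of a 25 nM preparation, provided the wash and assay buffers are also phosphate-free. Fis1 binding is also unlikely to strip Drp1 from the antibody, so the amount of enzyme should remain comparable.

The expected result is therefore essentially equal phosphate release from the GST-Fis1, GST and buffer samples, all above the normal IgG background. After background subtraction, the Fis1-to-GST ratio should be about 1. The assay reports hydrolysis, so binding that leaves the catalytic rate unchanged will be invisible to it.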